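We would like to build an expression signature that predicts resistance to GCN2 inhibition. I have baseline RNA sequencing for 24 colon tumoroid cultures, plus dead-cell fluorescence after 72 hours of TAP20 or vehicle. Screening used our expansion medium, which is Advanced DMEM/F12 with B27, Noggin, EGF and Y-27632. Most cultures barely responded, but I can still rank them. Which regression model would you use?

Hold off on modelling, because your ranking may reflect protection by Y-27632, which can conceal core killing. This effect is not firmly established, and laboratories' findings conflict, so measure it in your panel.

Rescreen washed, compact spheres in rich medium, crossing drug or vehicle with presence or absence of Y-27632. Where withdrawal is tolerated, model the 72-hour drug-minus-vehicle core signal without the supplement. Include TP53 status, since its apparent requirement for killing could dominate your signature.

Before labelling anything resistant, show that TAP20 prevents starvation-induced ATF4. Avoid deriving labels from glutamine starvation, where even the direction of response is disputed.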